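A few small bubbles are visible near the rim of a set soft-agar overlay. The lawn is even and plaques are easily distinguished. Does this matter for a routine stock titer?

No, a few small bubbles at the rim won't affect a routine titer. With an even lawn and distinct plaques, you can count the plate as usual, ideally at a dilution giving about 30 to 300 plaques. If a spot near the edge is ambiguous, tilt the plate under a lamp. A bubble has a shiny outline or leaves a crater, whereas a plaque is a flat clearing in the lawn.

If you'd like fewer bubbles next time, these habits help:

- Mix the cells, phage and soft agar by rolling the tube between your palms, since hard vortexing traps air.
- Pour gently, or stop short of blowing out the pipette, because the last drop carries most of the froth.
- Hold the soft agar at about 50 °C and use prewarmed plates, which gives you a few seconds to nudge bubbles to the edge with a sterile tip.

For this plate, divide the count by the milliliters of diluted phage plated and multiply by the dilution factor to get PFU/mL.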